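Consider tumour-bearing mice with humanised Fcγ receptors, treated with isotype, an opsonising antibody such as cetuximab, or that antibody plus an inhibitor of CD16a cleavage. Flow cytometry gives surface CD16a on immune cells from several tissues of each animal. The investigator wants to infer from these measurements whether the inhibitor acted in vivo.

At steady state, surface CD16a is roughly synthesis / (cleavage rate constant + internalisation rate constant). Blocking cleavage raises this ratio unless the other terms shift against it. Within tumours they probably do, though this is unproven, so NK cells and macrophages can show less CD16a under effective treatment.

Therefore measure blood NK cells, where cetuximab causes a preventable loss. Calculate P = 100 × CD16a⁺ NK cells / all NK cells per mouse. Require P(antibody) < P(isotype), then P(combination) > P(antibody). Evidence is narrow, so pilot both comparisons for each partner antibody.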